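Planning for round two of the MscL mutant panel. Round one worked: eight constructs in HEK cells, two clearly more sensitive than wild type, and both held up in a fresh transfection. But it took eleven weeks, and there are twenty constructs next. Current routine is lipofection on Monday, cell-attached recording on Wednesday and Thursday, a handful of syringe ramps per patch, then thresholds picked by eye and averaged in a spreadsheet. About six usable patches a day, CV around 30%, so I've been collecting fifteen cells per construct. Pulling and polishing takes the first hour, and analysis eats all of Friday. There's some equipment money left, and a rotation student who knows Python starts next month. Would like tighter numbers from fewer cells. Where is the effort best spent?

Spend it on a reproducible stimulus and consistent scoring, since hand ramps and thresholds picked by eye probably add much of your scatter.

1. Buy a high-speed pressure clamp, and fix the ramp rate, conditioning and time after sealing.
2. Have the student automate blinded analysis, validated on round one. Fit midpoints where currents saturate, because first openings depend on channel number.
3. Check round one for small, flickery responses on early ramps. Their thresholds can be similar across variants, so averaging them in can hide hits. Repeat ramps (try ten) until you get several large responses that close sharply, and compare those, reporting flickers and patches that never convert separately.
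4. Keep pipette resistance within about 10%, and batch-pull the afternoon before, storing them covered.
5. Add a Wednesday transfection to record on the freed Friday.
6. Screen six cells per construct alongside weekly wild type, then confirm the best few in fresh transfections.

Pilot this on wild type first. At a CV of 20%, seven cells match your present fifteen. If it stays near 30%, image the patches and convert pressure to tension.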